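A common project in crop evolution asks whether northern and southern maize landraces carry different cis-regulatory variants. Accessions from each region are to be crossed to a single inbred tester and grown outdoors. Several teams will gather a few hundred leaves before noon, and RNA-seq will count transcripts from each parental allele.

Interleave the regions by sowing adjacent pairs in randomised blocks and gathering leaves in field order, recording time, order, team and position. Although both alleles share a cell, their ratio varies with collection order at a minority of genes, amounting to hundreds within about 90 minutes.

Check that the regions overlap in order and position. Then fit log2(landrace/tester) on region, block, team and a within-team cubic of order, with precision weights from read counts. Report adjusted differences alongside the number of order-dependent genes. Treat regions gathered consecutively as confounded, and repeat before claiming divergence.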